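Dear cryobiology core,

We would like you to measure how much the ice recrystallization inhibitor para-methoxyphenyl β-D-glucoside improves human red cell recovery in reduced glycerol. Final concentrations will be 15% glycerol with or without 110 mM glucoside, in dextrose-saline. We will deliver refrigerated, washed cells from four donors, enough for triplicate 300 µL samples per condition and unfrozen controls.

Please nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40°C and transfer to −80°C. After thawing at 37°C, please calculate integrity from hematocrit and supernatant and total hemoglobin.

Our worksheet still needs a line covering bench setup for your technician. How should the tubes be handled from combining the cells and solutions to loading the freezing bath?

Your cells will arrive cold, and glycerol crosses the red cell membrane more slowly at low temperature. On mixing, the cells first lose water, then regain volume as glycerol enters. The glucoside is larger, so I expect any entry or membrane association to be slower still. If tubes went straight from ice to the bath, or waited for different times, we could freeze cells with different degrees of protection. I would not rely on the five minutes at −5°C to even this out, since ice is already concentrating the solution by then.

I also have to consider that hemoglobin released on the bench looks identical to hemoglobin released by freezing. Adding concentrated glycerol abruptly could injure cells osmotically, and long, warm exposure to an aromatic glucoside at 110 mM could stress membranes, masking a benefit. That argues for gentle addition and a limited incubation. Your unfrozen controls will reveal such lysis if they receive the same solutions and timing, so I see no need for a separate toxicity series.

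The glucoside's extra osmolality may change cell volume, but using each sample's hematocrit accounts for the resulting supernatant fraction. Lysis during glycerol removal is not a concern either, because you have no wash before measurement.

I am confident that ten minutes at room temperature is ample for glycerol entry and fairly confident that it is harmless. I am less sure that the glucoside fully equilibrates, which makes equal exposure important, though it need not enter cells to act on extracellular ice.

For the worksheet, I would write: “Bring cells and solutions to room temperature. Gradually add 150 µL of 30% glycerol in dextrose-saline, with or without 220 mM fully dissolved glucoside, to 150 µL of cells while mixing gently. Hold for ten minutes at room temperature, resuspend gently, and load into the −5°C bath. Prepare tubes in small batches containing both conditions so that exposure times match, and treat unfrozen controls identically up to loading.”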